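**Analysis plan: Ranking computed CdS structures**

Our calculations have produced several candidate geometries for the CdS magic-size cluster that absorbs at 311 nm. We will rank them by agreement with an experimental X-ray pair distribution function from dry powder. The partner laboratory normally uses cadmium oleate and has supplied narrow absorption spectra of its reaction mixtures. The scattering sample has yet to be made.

**Sample.** We will request clusters synthesized directly from cadmium phenylacetate. Purifying the usual oleate product can generate quantum dots, whose longer correlations would reward oversized, overly crystalline models. The ligand's benefit rests on qualitative evidence and is not seen consistently between groups, so an aliquot will be tested first.

**Acceptance.** Spectra will be collected before washing and after each wash, drying and X-ray exposure. The band must remain at 311 nm, roughly 10 nm wide, with no growth at longer wavelengths. Washing will stop when free ligand is removed.

**Temperature.** The solid will be vacuum-dried quickly, held near 4 °C and measured promptly on a cooled stage. At 50 °C, even powder can become the 322 nm isomer, leaving us fitting the wrong target.

**Fitting.** Ranking will proceed only if sharp correlations vanish by 10–20 Å and the feature near 8 Å is single. We will emphasize 5–17 Å, where the isomers chiefly differ. Conclusions will apply to phenylacetate clusters, since an identical oleate core remains unproven.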